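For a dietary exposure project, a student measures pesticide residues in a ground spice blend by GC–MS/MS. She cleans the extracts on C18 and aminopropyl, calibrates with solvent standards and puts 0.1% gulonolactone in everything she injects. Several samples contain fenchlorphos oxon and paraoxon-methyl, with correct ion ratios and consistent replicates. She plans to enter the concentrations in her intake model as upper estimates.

**1. Can she assume that these are upper estimates?**

She cannot. Oxons often show enhancement, but in herbal matrices these two can read about half their true level, despite good identification and precision. Gulonolactone together with matrix may itself suppress them. The evidence is limited to one preparation, so she must measure the effect in her spices.

**2. How can she find out?**

She should run solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) at equivalent levels spanning her range, in triplicate, with and without protectant. After unspiked responses are subtracted, B/A − 1 gives the matrix effect and C/B gives preparation recovery. Apparent recovery, C/A, must be 70–120%, with an RSD no greater than 20%.

**3. What should she do if B/A is low only with protectant?**

She should remeasure those oxons without it, or use matrix-matched calibration or standard addition, and verify the remedy with an independent spike at her decision level. Dropping gulonolactone altogether would require revalidating every analyte, because it can improve others, including cyhalothrin and profenofos.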